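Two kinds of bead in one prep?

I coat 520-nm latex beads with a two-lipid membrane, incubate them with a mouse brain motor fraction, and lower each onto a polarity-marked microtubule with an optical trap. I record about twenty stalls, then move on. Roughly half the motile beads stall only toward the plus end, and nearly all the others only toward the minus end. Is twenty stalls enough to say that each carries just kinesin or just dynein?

No, because those twenty stalls amount to one trial. Less than a tenth of your bead's surface can reach the microtubule, and the bead probably rotates little while you hold it there. You keep hearing from whichever team engaged in that orientation. A fluid coating does not reliably fix this.

After a few stalls, lift the bead clear of the microtubule and coverslip. Turn the trap off briefly so the bead tumbles, keeping it in sight. Catch it again, return it to the same microtubule, and allow about 45 seconds for activity. Score it as carrying both motors as soon as you have clear stalls each way.

If a bead with both motors pulls plus-ward with probability p, the chance of missing one motor in n independent, active placements is pⁿ + (1−p)ⁿ. Your even split suggests p = 0.5, so six placements bring that below 5%. If all your beads carry both, about half should reverse on the first retest, whereas single-motor beads never will. For your existing recordings, report only the direction during that placement.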